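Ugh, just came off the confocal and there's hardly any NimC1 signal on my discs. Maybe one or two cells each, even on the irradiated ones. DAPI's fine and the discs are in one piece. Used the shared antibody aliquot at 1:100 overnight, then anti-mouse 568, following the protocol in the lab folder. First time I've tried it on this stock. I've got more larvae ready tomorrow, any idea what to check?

My first suspect is the stock. Quite a few common lab lines carry a nimC1 mutation that abolishes P1 antibody staining, so the hemocytes can be there but invisible. A tired shared aliquot comes next, followed by hemocytes being knocked off during dissection and washes.

Tomorrow, bleed a few larvae from your stock and from one known to stain onto a slide. Let the cells settle for 20 to 30 minutes, fix for 10, and give them an hour each in primary and secondary, with DAPI. Most hemocytes should be positive. Include a fresh aliquot alongside if you can.

If only your stock is blank, switch to anti-Hemese, or cross in a reporter such as srpHemo-mCherry. If both are blank, replace the primary, try 1:30 if it's hybridoma supernatant, and check the secondary with another mouse antibody. If both stain well, suspect handling, especially if today's few cells were bright and convincing. Count the washes and agitated incubations in the folder protocol, since repeated rough washing can strip even recruited hemocytes from intact discs. Keep some gentle washing, though, because loose cells inflate control counts. The effect varies between labs and may differ after irradiation, so compare gentle rotation with your usual washes on both groups. Leave discs on the inverted carcass until mounting, and make sure your stacks cover both surfaces. Also check your timing, as recruitment may be weak just a few hours after irradiation, and about 24 hours is a sensible first try.

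Fix tomorrow's discs anyway, for 30 minutes in 4% paraformaldehyde, and hold them in PBS at 4°C until the bleeds tell you which antibody to use.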